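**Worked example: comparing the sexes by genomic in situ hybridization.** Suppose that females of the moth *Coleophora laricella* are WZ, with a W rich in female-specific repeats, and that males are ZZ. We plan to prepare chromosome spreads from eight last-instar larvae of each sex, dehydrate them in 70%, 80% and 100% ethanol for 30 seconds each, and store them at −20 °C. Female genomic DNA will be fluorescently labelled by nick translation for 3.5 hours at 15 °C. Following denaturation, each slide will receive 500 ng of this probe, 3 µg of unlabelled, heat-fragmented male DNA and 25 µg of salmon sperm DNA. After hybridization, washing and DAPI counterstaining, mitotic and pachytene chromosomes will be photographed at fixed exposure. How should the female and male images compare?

Female spreads should show one brightly painted chromosome, the W, while male spreads should show no equivalent. In female mitoses, the W will stand out against weakly labelled autosomes and Z. At pachytene, it will appear as one bright partner in the WZ bivalent. Males will show faint, fairly even labelling, perhaps with some brighter spots at repeat clusters common to both sexes.

The difference comes from competition. The probe contains sequences from the autosomes, Z and W, but the sixfold excess of unlabelled male DNA competes only for sequences that males also carry. Female-specific repeats escape this competition and, being abundant, concentrate fluorescence on the W. Salmon sperm DNA reduces nonspecific sticking, and DAPI reveals the whole chromosome set.

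Could inaccessible chromatin or failed hybridization conceal the W? That would require a general loss of probe binding across preparations from eight females. Brief ethanol dehydration, storage at −20 °C and denaturation are routine treatments that leave chromosomes accessible, and 500 ng of nick-translated probe is ample for so repetitive a target. An occasional poor slide would not erase the pattern, and the faint labelling of the other chromosomes shows on each slide that the probe has bound.

At the same exposure, the sexes will therefore be readily distinguished by a single intensely labelled W in each female complement.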